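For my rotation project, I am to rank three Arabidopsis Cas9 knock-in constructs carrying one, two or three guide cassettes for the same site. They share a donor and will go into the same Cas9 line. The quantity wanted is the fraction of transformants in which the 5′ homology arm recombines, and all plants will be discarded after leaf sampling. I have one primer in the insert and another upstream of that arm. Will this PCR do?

I remember when this screen misleads. At Arabidopsis ROS1, where one guide is already effective, three or four cassettes leave junction positives high while precise knock-ins drop severalfold. Labs differ in what they find, so if I wanted usable lines, I'd keep an efficient single cassette while checking one against three at my locus, scoring full-length alleles with primers outside both arms.

But I'm being asked how often the 5′ arm recombines, and no lines will be kept. A plant with homologous repair on that side and end joining on the other is a true positive for my question. Demanding a perfect whole allele would throw away events I am supposed to count.

So I'll transform the constructs side by side, sample leaves at the same stage, confirm that each DNA sample amplifies, and include wild-type and no-template controls. For each construct I'll divide junction-positive plants by transformants tested and report that as the 5′ junction frequency. The primers I have are the right ones, and I'll rank with them.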